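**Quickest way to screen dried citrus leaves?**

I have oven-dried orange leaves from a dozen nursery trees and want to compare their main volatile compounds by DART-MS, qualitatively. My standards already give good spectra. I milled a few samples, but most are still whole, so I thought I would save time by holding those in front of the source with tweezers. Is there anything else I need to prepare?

**Best answer:** Bring filter paper. Whole dried leaves can singe and drop fragments into the inlet, so skipping the mill does not prevent carryover between trees.

Fold a 7 cm cellulose disc in half twice, tuck 10 mg of leaf into the cone's tip, and clamp it shut with that tip on the gas axis. Volatiles escape through the paper while solids stay put. Start with 350 °C helium for 30 s. Enclose your milled samples too, using 20 mg at 200 °C. Minor peaks may weaken. Check for carryover with an empty cone after strong samples.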